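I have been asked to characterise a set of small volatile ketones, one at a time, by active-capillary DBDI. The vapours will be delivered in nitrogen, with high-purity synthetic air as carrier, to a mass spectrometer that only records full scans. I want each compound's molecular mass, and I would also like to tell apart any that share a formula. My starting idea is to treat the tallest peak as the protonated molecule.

That peak would probably mislead me, because very dry carrier makes small ketones mostly fragment. For masses, I'll bubble the carrier through pure water for at least eight minutes beforehand and find MH⁺, allowing for hydrates and dimers. For isomers, the breakage helps: dry full scans distinguish individual hexanones that would need collision-induced dissociation in humid gas, although I sacrifice total signal and the molecular ion. Patterns may not carry over between instruments. I'll therefore run everything both ways, taking masses from humid scans and matching dry scans against standards I record myself.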